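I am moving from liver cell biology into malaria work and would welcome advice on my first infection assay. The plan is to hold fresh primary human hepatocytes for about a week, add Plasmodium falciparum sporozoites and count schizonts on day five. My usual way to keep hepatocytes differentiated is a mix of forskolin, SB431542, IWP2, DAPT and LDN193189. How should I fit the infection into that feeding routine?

Change the feed first. Your mix remains useful for other hepatocyte work, but in cultures infected at about a week it gives poor falciparum schizont numbers and size. That is easy to miss, because three of its components are beneficial when given separately. The combination might affect the host or inhibit the parasite directly, and the reason is unresolved.

Make serum-free Williams' E with B27, then add just one compound according to what you will score. Either DAPT at 5 µM or SB431542 at 10 µM raises numbers. IWP2 at 0.5 µM is the choice for bigger, more mature schizonts, but it brings no clear gain in counts.

Begin the day after plating and feed daily. On infection day, interrupt treatment for three hours while you inoculate in medium with 10% heat-inactivated human serum. Afterward, go back to B27 medium and your additive until fixation.

As your first assay is a count, set it up with DAPT alone and save the full mix for your uninfected projects.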